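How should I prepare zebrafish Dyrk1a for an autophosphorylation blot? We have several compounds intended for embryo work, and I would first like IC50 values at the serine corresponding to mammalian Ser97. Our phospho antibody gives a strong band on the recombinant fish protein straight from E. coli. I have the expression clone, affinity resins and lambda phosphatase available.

The standard move is to strip the kinase and add ATP, but mature DYRK1A essentially never regains p-Ser97, because that reaction belongs to folding. You risk a clean baseline with nothing to inhibit.

Instead, find the equivalent of Tyr319 by alignment and change it to glutamate or aspartate. Induce from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C. Chilling postpones the serine reaction, and the acidic residue substitutes for the tyrosine phosphorylation it seems to require. Chilled wild type stays unresponsive, and acidic changes at Tyr321 make the protein aggregate.

Keep the purification cold and omit phosphatase. I cannot promise that this transfers to the fish protein, so compare both variants at a few expression temperatures. Choose a soluble preparation that gains serine signal with ATP and phosphorylates a peptide about as well as wild type.

Preincubate with your compounds, then give 100 µM ATP for two hours. Subtract the no-ATP signal, divide by the similarly corrected vehicle signal, and fit a four-parameter logistic curve. Retest hits on wild type with compound present before translation starts.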